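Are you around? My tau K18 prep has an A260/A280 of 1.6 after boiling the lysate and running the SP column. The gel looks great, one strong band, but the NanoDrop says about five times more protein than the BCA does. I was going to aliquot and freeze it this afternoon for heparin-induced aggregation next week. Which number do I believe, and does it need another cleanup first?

Believe the BCA, and yes, I'd do one more cleanup. A ratio of 1.6 points to nucleic acid, which survives boiling, binds tau and doesn't show with Coomassie.

K18 has one tyrosine and no tryptophan, so its extinction coefficient is only about 1,490 per molar per cm, and 1 mg/mL reads roughly 0.11. If you used that coefficient, a few percent nucleic acid by mass explains your whole discrepancy. It is still worth removing, because polyanions such as RNA promote tau aggregation and could alter your heparin kinetics.

Here is what I'd do this afternoon:

- Exchange or dilute into about 20 mM Tris at pH 8, with 50 mM NaCl, 2 mM magnesium chloride and 1 mM DTT. Add Benzonase at 25 to 50 U/mL for 30 to 60 minutes at room temperature.
- Reload the SP column, wash until A260 reaches baseline, and elute with a salt gradient. This removes the nuclease and fragments.
- Pool fractions by gel and spectrum. Look for a peak near 275 nm, a ratio around 0.7 or lower, and reasonable agreement with the BCA.
- Desalt into assay buffer, measure again and snap freeze single-use aliquots.

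Without nuclease, pass the prep through a Q column at neutral pH in about 250 to 300 mM NaCl. K18 flows through while most nucleic acid binds. If the ratio stays high, try size exclusion in 0.5 M NaCl. If time runs out, freezing today and cleaning up next week is fine.

DTT and TCEP inflate a standard BCA, so measure a reductant-free sample or use a compatible kit. BSA standards also make the result approximate, so stick with one method across batches.

For next week, 10 to 25 µM K18 at a 4:1 molar ratio to heparin is a common starting point. Add fresh 1 mM DTT, since an intramolecular disulfide slows aggregation, and include wells without heparin, which should stay flat.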